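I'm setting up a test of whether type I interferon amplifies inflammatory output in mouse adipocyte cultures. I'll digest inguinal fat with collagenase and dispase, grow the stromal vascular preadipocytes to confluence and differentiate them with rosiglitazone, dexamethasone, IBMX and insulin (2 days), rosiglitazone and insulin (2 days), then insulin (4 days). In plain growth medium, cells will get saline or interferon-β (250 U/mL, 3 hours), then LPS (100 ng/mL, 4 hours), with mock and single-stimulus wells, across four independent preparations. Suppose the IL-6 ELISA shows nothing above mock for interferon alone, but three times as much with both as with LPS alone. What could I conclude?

My first question is whether the differentiation cocktail could manufacture this result. Dexamethasone and rosiglitazone both alter inflammatory signalling, but they were withdrawn six and four days before stimulation, and every well shares that history. I can't assume their effects cancel perfectly, because they might change responsiveness to interferon itself. Still, lingering drug would have to create a threefold interaction, and both drugs mainly dampen these responses. I would treat their history as a limit on extrapolating to adipocytes matured in a mouse, with little bearing on the comparison between wells.

Next I ask what the combined wells receive besides interferon activity. Endotoxin in the interferon stock would be trivial beside 100 ng/mL LPS, and interferon alone produces no extra IL-6. That well also argues against the three additional hours simply allowing more IL-6 to accumulate. Nor could cell number plausibly triple in seven hours in a confluent, differentiated culture.

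I also wonder which cells are responding. Stromal vascular cultures retain undifferentiated cells and often some macrophages, both of which can make substantial IL-6. They are equally represented across treatments, so they don't undermine amplification in the culture, but they could contribute disproportionately to it. Assigning the effect specifically to adipocytes would take something like intracellular IL-6 staining alongside perilipin, or depletion of CD45-positive cells together with an undifferentiated comparison.

I would conclude that interferon-β pretreatment amplifies LPS-induced IL-6 release about threefold in these mouse adipocyte cultures. Since interferon alone adds nothing measurable, the response is more than additive and fits priming. That supports your hypothesis for IL-6 at this dose and timing, while other inflammatory mediators and the response in intact fat would need their own measurements.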